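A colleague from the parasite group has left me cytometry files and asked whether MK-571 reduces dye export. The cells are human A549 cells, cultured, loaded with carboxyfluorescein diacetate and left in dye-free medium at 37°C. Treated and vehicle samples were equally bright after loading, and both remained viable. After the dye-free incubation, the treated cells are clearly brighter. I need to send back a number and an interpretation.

I will divide the treated median fluorescence by the vehicle median for each replicate and report that inhibition index. Assaying at growth temperature can hide inhibition in Trypanosoma cruzi epimastigotes, probably because their controls export dye slowly at 27°C, and they need a 37°C arm. These are human cells already assayed at 37°C, with clear separation, so I have no reason to add another temperature. Given equal loading and good viability, the ordinary reading holds: MK-571 reduces export. That supports ABCC-like activity without identifying the transporter.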